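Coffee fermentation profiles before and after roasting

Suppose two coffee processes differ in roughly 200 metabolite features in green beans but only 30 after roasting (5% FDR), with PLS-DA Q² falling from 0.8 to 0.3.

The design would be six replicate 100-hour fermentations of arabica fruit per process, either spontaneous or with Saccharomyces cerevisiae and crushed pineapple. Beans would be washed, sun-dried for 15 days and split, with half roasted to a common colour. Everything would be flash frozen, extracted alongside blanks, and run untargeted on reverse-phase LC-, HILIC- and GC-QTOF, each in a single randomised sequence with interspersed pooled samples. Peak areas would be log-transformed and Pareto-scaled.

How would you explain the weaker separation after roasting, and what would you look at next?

Instrument drift could create the green-bean differences if injection order tracked process. Here the sequences are randomised, so drift adds scatter to both groups, and the pooled injections reveal its size. It is not a credible source of 200 features at 5% FDR.

Roasting, however, transforms many of the compounds that fermentation alters. Sugars and amino acids are consumed by Maillard reactions and caramelisation, some acids degrade, and volatile esters and alcohols escape. Both sets of beans also acquire similar roast products from their largely shared composition. Fewer differences remain, and a Q² of 0.3 indicates only modest prediction, which needs a permutation test with six fermentations per process.

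The best explanation is therefore that roasting erases much of the fermentation signature while preserving or converting a small part. Next, compare effect sizes in the paired green and roasted samples, identify the 30 features using spectra and standards, and relate them to green-bean precursors. Then use GC-olfactometry and blinded triangle tests to learn whether the surviving differences reach the cup.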